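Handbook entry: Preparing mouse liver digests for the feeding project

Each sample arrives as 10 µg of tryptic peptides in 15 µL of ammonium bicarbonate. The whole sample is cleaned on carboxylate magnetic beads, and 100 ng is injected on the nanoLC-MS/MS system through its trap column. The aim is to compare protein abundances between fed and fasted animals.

When only about 10–250 ng enters bead clean-up (SP2), peptide losses matter, and adding 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand can more than offset them. SDS is a poor alternative because less is tolerated as input falls. Here, however, the beads receive 10 µg, and the 100 ng portion is taken afterwards. PEG offers no expected identification gain at this load, so follow the ordinary procedure.

1. Add 6 µL of washed beads (50 µg/µL, hydrophilic and hydrophobic mixed 1:1). This amount covers 10 µg without scaling.
2. Add 399 µL of acetonitrile, mix and wait 5 minutes, because peptides bind at 95% acetonitrile.
3. Magnetize for 2 minutes before discarding the liquid, so that no beads leave with it.
4. Resuspend twice in 500 µL of acetonitrile to wash away contaminants.
5. Elute twice with 54 µL of 2% acetonitrile, since aqueous conditions release the peptides.
6. Centrifuge the pooled eluates at 20,000 × g for 10 minutes to pellet stray beads.
7. Concentrate and acidify the supernatant for trap loading, and inject 100 ng as planned.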